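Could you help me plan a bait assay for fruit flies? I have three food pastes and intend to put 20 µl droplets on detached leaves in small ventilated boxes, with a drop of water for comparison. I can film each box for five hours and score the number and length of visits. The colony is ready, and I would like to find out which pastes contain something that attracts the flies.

Make plain agar your main control. Each paste is a moist, raised object as well as a food, and flies investigate such objects even when they offer no nourishment. Agar can draw several times as many visits as water and hold flies far longer, sometimes rivalling real bait. A paste could therefore beat water without any attractive ingredient. Water may also vanish in an hour or so, although keeping it topped up may not close the gap.

1. Heat agar in water until dissolved, adding no sugar, dye or preservative. Start at 1–2%. This range is not validated, so check without flies that the droplets match the pastes in size and stay raised for five hours.
2. Dispense 20 µl while it is warm but will not scald the leaf, and let it set.
3. Put two droplets on opposite leaflets in each box, randomise sides, and supply drinking water separately.
4. In replicate boxes, run each paste against agar, agar against water, and the pastes against each other. Consider adding a water pairing for any paste that dries quickly. Test seasonal morphs separately.
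5. Note drying times and keep scoring the original spots, since flies feed on residue.
6. Compare visits with a paired test, using boxes as replicates, and model contact time separately as arrestment. Report paste-to-agar ratios with confidence intervals.
7. Analyse each pairing alone, then repeat for the period before drying. Never pool blanks or multiply ratios across pairings, because visits to agar depend on what lies beside it.

If agar beats water but a paste does not beat agar, you have not shown attraction beyond that of a non-nutritive droplet. That does not establish equivalence, and the paste may still stimulate feeding. Evidence for the agar response is narrow, so let your agar–water boxes show its size in your flies. Long-range attraction and field efficacy need their own tests.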